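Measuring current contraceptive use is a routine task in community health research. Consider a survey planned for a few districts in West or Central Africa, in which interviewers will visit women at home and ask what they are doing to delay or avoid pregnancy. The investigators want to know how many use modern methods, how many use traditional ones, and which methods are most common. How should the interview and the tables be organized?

A single open question can yield noticeably fewer reports than an interview that goes on to cover each method. For women at selected sites in DRC, Ghana, Kenya and Nigeria, the fuller interview typically raises reported modern prevalence by a few percentage points and occasionally by over ten. Even reports of implants and injectables can roughly double, so reserving prompts for traditional methods is not enough. The size varies: at the Kenyan sites, the open question captures nearly all reported modern use while missing much traditional use. Results also differ between labs, so begin with a pilot in your own districts.

1. Ask, "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?"
2. Give a detailed description of each method not named, and ask whether it is being used. Include women who denied any use, and schedule the additional time.
3. Mark every report as spontaneous or prompted.
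4. Build a table of modern-only use, traditional-only use, concurrent use and nonuse for each stage. Traditional covers withdrawal and periodic abstinence. Standard days and lactational amenorrhea go with modern methods.
5. Calculate prevalence under two rules. Most-effective-method coding assigns concurrent users to modern use alone, whereas any-use coding counts them in both types. The choice can determine which type appears to gain more.
6. Seek consent to verify implants and injectables in clinic records. For spontaneous and prompt-only reports separately, divide the number confirmed by the number checked. Close agreement points to real missed use of these two methods. A much poorer rate for prompt-only reports suggests overreporting, although concealed use may be more difficult to verify.

Where only modern prevalence is required and the pilot adds little, the open question will do. Where a gain withstands verification, adopt prompts for all methods and print both estimates, treating neither as definitive.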